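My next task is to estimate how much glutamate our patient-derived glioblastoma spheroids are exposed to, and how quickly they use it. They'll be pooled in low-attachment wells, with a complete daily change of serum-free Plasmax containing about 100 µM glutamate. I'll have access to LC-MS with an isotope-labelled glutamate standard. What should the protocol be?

The obvious worry is that salts will suppress the signal, but the labelled standard corrects for that. What bothers me more is starting something and leaving it unwatched for a day, since whatever is lost in the meantime leaves no sign of when it went. Mouse embryos that grow kidneys from rat stem cells die well before birth, so late collection misses them altogether. The mechanism is different, but my glutamate could also be long gone when I arrive. Assuming a steady decline, I'd overstate exposure and understate uptake.

As monolayers in this medium, such cells can clear glutamate within about three hours, giving a pulse and then 21 hours near zero. A next-day sample just returns the supply. Even that isn't found in every lab, and for spheroids it's only a suspicion.

To settle it, I'll sample at 0, 0.5, 1, 2, 3, 6 and 24 hours, using our normal spheroid number and volume, with cell-free wells for correction. I'll describe exposure from the whole curve, and fit uptake only where the fall is still linear.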